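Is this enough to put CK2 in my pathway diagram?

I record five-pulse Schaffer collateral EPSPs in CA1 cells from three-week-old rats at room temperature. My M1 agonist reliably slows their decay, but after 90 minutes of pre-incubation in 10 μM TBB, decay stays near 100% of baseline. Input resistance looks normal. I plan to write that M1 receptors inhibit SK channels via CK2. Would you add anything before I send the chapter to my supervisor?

Measure SK current before making that claim. TBB can stretch EPSPs substantially on its own, even in apamin, without changing input resistance. Your “100%” may already be so slow that the agonist adds little, despite inhibiting SK as usual.

Give separate slices at least an hour in vehicle, 10 μM TBB, 10 μM TMCB (another CK2 inhibitor) or 100–200 nM Go6976 (for PKC). Use perforated patch with 80 μg/ml gramicidin in a potassium-based internal, adding 1 μM TTX and 10 μM XE-991 to the bath. Hold at −50 mV, step to +10 mV for 100 ms, and measure the tail on return. Do this at baseline, with agonist, and lastly with 100 nM apamin.

The surviving SK fraction is (I_agonist − I_apamin)/(I_baseline − I_apamin). Compare groups with confidence intervals. Your diagram predicts that both CK2 inhibitors raise it toward 1. If they don't, a partial or spine-specific role remains possible.

Not every lab gets the same answer, so compare your unnormalized baselines today, then try a 20–30 minute TBB wash-in with and without apamin.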